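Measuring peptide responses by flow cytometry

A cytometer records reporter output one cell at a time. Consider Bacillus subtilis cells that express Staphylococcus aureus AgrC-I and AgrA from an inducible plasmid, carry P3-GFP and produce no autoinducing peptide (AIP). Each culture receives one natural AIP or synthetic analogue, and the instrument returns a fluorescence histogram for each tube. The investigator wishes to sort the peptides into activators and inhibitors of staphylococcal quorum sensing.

It is tempting to call every peptide that shifts the histogram to the right an activator. However, some native inhibitors activate AgrC in B. subtilis. AIP-III inhibits group-I S. aureus, yet gives roughly 70% of the cognate response in this host. The behaviour belongs to the cells, so changing the instrument does not remove it. Membrane composition is a possible but unproven cause. Proceed as follows.

1. Gate consistently on single cells, and define F as mean fluorescence minus that of cells lacking GFP. Measure uninduced cells, induced cells with vehicle, and induced cells with saturating AIP-I. Basal AgrA activity can leave only about a twofold difference between the last two.
2. If background is high, examine an AgrA-only strain and titrate the inducer, rechecking growth and inhibitor responses.
3. Run several known inhibitors alone. Expect AIP-III to lie nearer AIP-I than vehicle. AIP-II may fall below vehicle and is the better specificity control.
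4. Run each candidate alone and calculate (F_sample − F_vehicle)/(F_AIP-I − F_vehicle). Keep negative values, which suggest inverse agonism. Treat positive values as provisional, even above one half.
5. Run every candidate with a fixed, activating dose of AIP-I. A peptide that raises F alone but lowers it in competition is a partial agonist here and may be an inhibitor natively.
6. Rank candidates by dose–response curves, because one high dose can make quite different agonists look alike.
7. Confirm each important effect in an S. aureus reporter. A B. subtilis strain with the whole agr operon is no substitute, as it too can miss inhibition by AIP-III.

Most peptides keep their native direction, and the known exceptions are natural AIPs or close analogues. The approximate sizes given here rest on limited bulk fluorescence data, so establish them on the cytometer with your own construct, doses and sampling time.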